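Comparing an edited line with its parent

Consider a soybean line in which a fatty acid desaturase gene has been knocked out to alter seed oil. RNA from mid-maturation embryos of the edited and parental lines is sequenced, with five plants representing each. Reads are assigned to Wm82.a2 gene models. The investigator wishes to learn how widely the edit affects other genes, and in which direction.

A gene identifier does not guarantee a messenger RNA. Several dozen models in this reference are stretches of ribosomal DNA, and their counts reflect the rRNA remaining in a library. Should the lines differ in that remainder, perhaps through extraction, one difference is reported dozens of times. The counts can be large and consistent enough to satisfy statistical, fold-change and abundance criteria. Collapsing isoforms also fails, because the models occupy separate loci.

The remedy is to classify by sequence before interpreting. Label transcripts that share roughly 90% identity with nuclear or organellar rRNA along 100 bases, checking doubtful cases individually. Set these aside before normalization and testing, while keeping ribosomal protein genes. Publish the number of increases and decreases with the labeled models included and omitted.

As much as a quarter to a third of one direction may prove to be ribosomal DNA, though how often this happens is unknown. To judge a particular dataset, divide rRNA reads by all reads in each library. Small, similar values in both lines predict little distortion.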